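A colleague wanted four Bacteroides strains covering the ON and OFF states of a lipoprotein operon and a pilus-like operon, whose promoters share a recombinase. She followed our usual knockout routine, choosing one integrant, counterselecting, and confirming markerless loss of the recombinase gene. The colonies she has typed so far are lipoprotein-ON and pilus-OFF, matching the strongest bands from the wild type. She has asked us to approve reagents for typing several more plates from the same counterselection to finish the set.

The knockout is sound, but I would spend the money differently. Removing the enzyme trapped each cell in its current state. The wild-type bands suggest that one state dominates, and passing through a single integrant narrowed the variety further. More plates will probably supply more siblings. Even among unrelated deletants, a state present at 0.5% takes about 600 clones to find with 95% probability, from n = ln(0.05)/ln(1 − p).

Any one of her confirmed mutants can instead become the parent of the whole set. She should put the intact recombinase gene, with a functional promoter, on a replicating E. coli–Bacteroides shuttle plasmid, transfer it into that mutant, and grow with antibiotic. Expression from a plasmid can erase the wild type's preference and make scarce states accessible. The construct must not integrate, because its later loss is what fixes those states.

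The decision to move on should rest on orientation PCR, with parent and wild type on the same gel. Until both promoters give substantial ON and OFF products, she should keep passaging or alter expression. Support for this effect is limited to endpoint PCR with one recombinase, so good bands do not guarantee equal proportions.

She should then withdraw antibiotic from several separate cultures, passage, plate, and patch to find sensitive colonies, allowing more passages if necessary. Typing a first batch at both promoters will supply p for the formula. Several independent clones of each kind should be restreaked and saved.

I would accept the strains once PCR shows no plasmid, no intact recombinase, and one orientation per promoter after passage. Persistent switching could mean another enzyme recognizes the sites. She should also sequence each switch to count repeats, assay both transcripts throughout the set, and check for clumping before running growth curves. If curing fails or one state stays missing, she can build it by allelic exchange.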